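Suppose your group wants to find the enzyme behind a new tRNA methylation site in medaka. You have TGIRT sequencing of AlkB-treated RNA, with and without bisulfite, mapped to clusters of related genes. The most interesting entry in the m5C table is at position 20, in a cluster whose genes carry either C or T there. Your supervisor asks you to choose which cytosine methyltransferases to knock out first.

Before choosing an enzyme, establish that the signal comes from a cytosine. The T genes may carry a modified uridine, probably acp3U, which resists AlkB and which TGIRT often reports as C. You could spend a year deleting methyltransferases while that signal stays put.

So sort the reads by gene, using positions other than 20. Do the T genes show C even without bisulfite? That is your warning. Do the C genes keep their C after bisulfite? That is the evidence you need. If only the T genes supply the signal, drop the site and cancel the knockouts.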